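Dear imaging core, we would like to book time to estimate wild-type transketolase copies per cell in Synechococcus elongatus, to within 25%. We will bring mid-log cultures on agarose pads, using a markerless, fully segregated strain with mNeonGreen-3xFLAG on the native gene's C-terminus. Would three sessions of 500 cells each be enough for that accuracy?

Your error budget covers sampling, but every cell sampled is a stand-in for the strain you care about. When making a molecule visible also changes its amount, all replicates share the shift, and averaging only tightens the interval around the wrong value.

Here that value is likely to be too low. S. elongatus proteins carrying this tag tend to fall to about half their normal abundance, even from scarless constructs. The evidence is limited and the cause unsettled, but such a loss would far exceed your tolerance.

Doubling the count gives a provisional estimate. For 25%, please book proteomics before adding microscope time. Grow about four cultures each of tagged and wild-type cells side by side, and compare whole-cell lysates using the transketolase peptides common to both, normalized to the bulk proteome. Image those same tagged cultures, and divide your count by the measured tagged-to-wild-type ratio.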